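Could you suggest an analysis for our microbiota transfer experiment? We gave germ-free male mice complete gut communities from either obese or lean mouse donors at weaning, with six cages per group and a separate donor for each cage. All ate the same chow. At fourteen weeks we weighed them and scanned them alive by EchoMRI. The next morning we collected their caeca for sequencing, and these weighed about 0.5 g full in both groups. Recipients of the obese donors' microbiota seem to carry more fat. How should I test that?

EchoMRI readings arise from the different magnetic resonance behaviour of hydrogen in fat, lean tissue and free water. The instrument divides the whole animal's signal among those compartments, gut contents included.

That causes trouble in mice that are still germ-free. Their caecum weighs around 3 g, and a variable share of its contents appears to be scored as fat, so comparisons involving them should rest on fat depots dissected blind. Your recipients, however, had caeca of about 0.5 g in both groups a day after scanning. That is the normal conventional size, so you can analyse the scans in the ordinary way.

1. Confirm that the instrument passed its routine calibration, and check that each animal's fat plus lean mass comes to somewhat less than its body weight.
2. Take scanned fat in grams as the primary outcome. Plot every mouse by group, marking its cage.
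3. Fit fat mass = intercept + donor type effect, with a random intercept for cage. Cagemates share a donor and exchange microbes, so you have six independent units per group.
4. To ask whether the mice are fatter for their size, add slope × lean mass to that model. Check that the slope is similar in the two groups and that the residuals look reasonable.
5. Compare lean mass and body weight with the same cage structure, to see whether any gain is specific to fat.
6. Report the unadjusted and adjusted fat differences in grams with 95% confidence intervals, along with the numbers of mice, cages and donors.

Include the caecal weights in your methods, since readers will see that the animals began life germ-free. You need no correction or additional dissection cohort. If the interval for the fat difference lies above zero, you can read it as evidence of greater fat mass.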